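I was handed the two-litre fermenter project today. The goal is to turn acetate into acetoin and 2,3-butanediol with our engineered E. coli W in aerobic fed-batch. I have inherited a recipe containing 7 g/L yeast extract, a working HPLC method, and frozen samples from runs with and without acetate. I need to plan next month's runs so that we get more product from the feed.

First I need to know what the feed contributes. I will sum both products and calculate (grams with acetate − grams without) / grams of acetate consumed. That could be close to zero, because extract can supply both the growth and nearly all the diol. The control was a good idea, but no correction will make those cells convert acetate.

So my main job is replacing the recipe. I will start with mineral medium, trace metals, vitamins, 5 g/L acetate and 0.88 g/L aspartate. The vitamins stay, since omitting them can cost about half the yield in a reactor. I will also request a host lacking ldhA and adhE. Those deletions sound irrelevant with the air on, but they can help aerobically too.

I will passage twice in the new medium, inoculate washed exponential cells at OD600 0.5, and hold 30°C and pH 7. Pulses will restore acetate to 4 g/L. Should they include aspartate? No, it is only needed at the start.

This approach has not been verified by isotope tracing, so I will repeat the acetate-free run and check that production outlasts the aspartate.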